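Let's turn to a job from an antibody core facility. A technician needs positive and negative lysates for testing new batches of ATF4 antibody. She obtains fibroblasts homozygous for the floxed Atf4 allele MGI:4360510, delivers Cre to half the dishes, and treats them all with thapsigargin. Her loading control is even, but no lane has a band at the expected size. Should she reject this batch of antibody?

She can't tell yet, because her positive control is probably negative. This allele's loxP cassette reportedly breaks the first splice donor, abolishing ATF4 without any Cre. The protein evidence comes from just one tissue, so she should check her cells. She needs to sequence the insertion junctions and run true wild-type fibroblasts alongside, induced identically, with an independent stress marker. A band in the wild type alone points to the allele. A blank wild type means the assay needs troubleshooting. Make that comparison before you trust any floxed material as normal.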